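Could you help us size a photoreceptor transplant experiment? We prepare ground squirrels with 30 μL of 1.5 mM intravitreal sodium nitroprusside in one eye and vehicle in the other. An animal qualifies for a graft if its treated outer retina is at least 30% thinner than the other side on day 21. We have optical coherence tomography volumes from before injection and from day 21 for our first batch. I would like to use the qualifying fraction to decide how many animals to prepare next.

Revise the eligibility rule before using that fraction. This dose can also cause degeneration in the vehicle eye, so your rule may reject well-lesioned animals because both retinas are thin. You would then prepare more squirrels than necessary.

1. Register each day 21 volume to its own preinjection scan. Calculate loss as 1 − later thickness/initial thickness at several sites, including the intended graft site, because damage is uneven.
2. Add matched animals injected with vehicle bilaterally, and randomize this assignment in future batches. Their mean loss estimates the contribution of time and injection.
3. Apply your 30% threshold to each treated eye's loss minus that control mean. Confirm outer band disruption with a masked reader.
4. Score the opposite eyes identically and record how many are injured. They cannot automatically serve as the healthy benchmark for graft recovery either.
5. Divide the number of recipients needed by the revised qualifying fraction, adding a margin for uncertainty and attrition.

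Some animals will truly fail to respond. Evidence on the frequency of bilateral injury is sparse, so base the order on your own rescored scans.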